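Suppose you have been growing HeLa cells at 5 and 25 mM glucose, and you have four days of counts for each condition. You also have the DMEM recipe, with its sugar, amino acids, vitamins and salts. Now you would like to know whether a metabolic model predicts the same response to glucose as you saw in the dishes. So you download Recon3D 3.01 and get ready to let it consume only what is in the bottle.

Shut the sinks and you will get zero growth, twice. Why? The model's membranes need placeholder chains called Rtotal, Rtotal2 and Rtotal3, and nothing makes them from your ingredients. A triglyceride sink was smuggling them in. Reopen it and you feed your cells imaginary fat.

Instead, write a reversible cytosolic reaction turning one each of palmitoyl-, stearoyl-, oleoyl- and octadecadienoyl-CoA into four Rtotal-CoA. Let that product interconvert with Rtotal2-CoA and Rtotal3-CoA. Test each donor, since one blocked donor stops everything, and remember that humans cannot make linoleate. Then compare your glucose levels.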